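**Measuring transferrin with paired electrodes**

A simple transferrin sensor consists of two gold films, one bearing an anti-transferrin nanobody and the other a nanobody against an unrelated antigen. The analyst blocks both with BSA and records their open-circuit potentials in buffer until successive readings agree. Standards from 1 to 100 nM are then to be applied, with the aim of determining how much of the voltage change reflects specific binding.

Before applying standards, condition both films overnight at 4 °C in 10 nM lysozyme in 1× PBS, then rinse and record fresh baselines. With BSA alone, passing contact with protein can alter the control's potential. The error is invisible in buffer, and subtraction transfers it to the reported signal. Conditioning can suppress it while sparing binding, although the evidence is narrow and the mechanism unknown. Verify, therefore, that the control remains within blank variability in every standard and in transferrin-free matrix, and that the sensing film still responds.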